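**Judging HL60 differentiation under L-778,123**

When HL60 cells are induced toward granulocytes with all-trans retinoic acid (ATRA), low surface CD11b, a weak respiratory burst and round nuclei normally suggest that differentiation has failed. With 5 µM ATRA and continuous exposure to the prenylation inhibitor L-778,123, all three appear while the granulocytic transcriptional program is running. On Day 3, surface CD11b, CD54 and CD62L are reduced, the burst is impaired, and segmented nuclei are almost absent, whereas controls have about three lobes. Yet ITGAM (CD11b), ITGB2 (CD18) and JAML mRNAs are strongly induced.

Impaired prenylation-dependent trafficking may explain the low surface markers, and blunted Ras signalling may explain the weak burst. Neither explanation is established, and a real but reversible arrest of maturation after transcription is also possible.

The nuclei stay unlobulated because the drug disrupts a remodeling step in the first 24 hours that is separable from differentiation. Adding L-778,123 after Day 1 has no significant effect on lobulation.

Measure ITGAM, ITGB2 and JAML by RT-qPCR on Day 3, alongside untreated, drug-only and ATRA plus vehicle controls. This detects the program that staining, burst and morphology miss, although transcripts alone do not establish functional maturity.

Also run a washout. Give 5 µM ATRA and L-778,123 for the first 24 hours, wash out both, and read on Day 3 against a matching ATRA-only pulse. Surface markers and a functional burst then develop, while nuclei remain about as unlobulated as under 72-hour exposure. Score nuclear shape as a separate phenotype.

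To interpret low surface staining under continuous drug, stain intact and permeabilized cells for CD11b. Near-normal total protein with a low surface signal shows that the marker is made but not displayed.

The mismatch is known for L-778,123 in HL60 cells under these conditions. The full nuclear effect does not extend to the selective inhibitors: FTI-277 reduces lobulation partly, GGTI-298 gives multinucleated cells that look hyperlobulated, and combining them does not reproduce the effect of L-778,123. With other inhibitors, cells, inducers or lower ATRA doses, start with mRNA and washout when surface markers are low, but don't assume the same mismatch or recovery. Where surface CD11b rises normally, keep the usual assay.

Under L-778,123, do not call a differentiation block from surface markers, burst and nuclear shape, even when all three agree, until you have measured the transcripts and run the washout.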